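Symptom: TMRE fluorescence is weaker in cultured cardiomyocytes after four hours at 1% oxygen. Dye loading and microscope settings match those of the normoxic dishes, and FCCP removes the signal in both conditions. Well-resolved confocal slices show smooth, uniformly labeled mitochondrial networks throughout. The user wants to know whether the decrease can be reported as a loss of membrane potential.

Likely cause: The mitochondria have depolarized. Hypoxic TMRE readings can mislead when the dye also lights up protein aggregates, as happens in severely hypoxic worm muscle. Those bright puncta need to be masked out and tallied on their own. Your networks are uniformly labeled, so that correction is unnecessary.

Action: Subtract background and measure single slices using a mitochondrial mask that retains faint regions. Calculate each cell's median, normalize to that day's normoxic dishes, and compare across independent cultures. Report the decrease as a relative loss of potential.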